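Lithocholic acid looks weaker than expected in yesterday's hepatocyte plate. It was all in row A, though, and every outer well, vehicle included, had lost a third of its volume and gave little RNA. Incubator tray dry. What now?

Rerun it, because evaporation has compromised row A and normalising won't rescue the lithocholic acid result.

1. Refill the tray with sterile water, let the humidity recover, and check other plates from that incubator.
2. Fill the new plate's outer wells with sterile PBS, and scatter treatments and vehicle across the inner wells in triplicate.
3. Run lithocholic acid at about 3, 10, 30 and 100 µM, with 10 µM rifampicin as the control if you're reading CYP3A4. Measure viability too, since the top dose can be toxic.

Yesterday's inner wells may be usable if their volumes and RNA were normal and they include vehicle controls. If lithocholic acid stays weak in healthy cells while rifampicin works, that's probably real, as it is a modest PXR agonist that hepatocytes metabolise readily.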